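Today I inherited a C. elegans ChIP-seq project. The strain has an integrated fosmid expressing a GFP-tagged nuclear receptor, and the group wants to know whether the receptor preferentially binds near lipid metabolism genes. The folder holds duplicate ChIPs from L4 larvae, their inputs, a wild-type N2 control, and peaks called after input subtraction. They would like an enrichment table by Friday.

The table will only be as good as the gene list, so what else differs between these strains? The fosmid brings the receptor's neighbors along, possibly in many copies, and all those reads map onto the native region. Subtracting input leaves any background difference multiplied by the dosage. N2 has normal dosage and could easily miss it. If a few of those neighbors happen to be related metabolic genes, I could manufacture the very enrichment the group hopes for.

So I need the fosmid's coordinates first. Failing a record, I'll plot tagged input over N2 input and find the plateau. Every peak on it goes into a holding file, whether or not the duplicates agree.

I'll run motif discovery without that file. A held peak comes back only if something besides read depth supports it, such as a strong match under a distinct summit, provided equally wide random windows on the plateau rarely match.

Then I can annotate and test enrichment. I might sacrifice true motif-free binding, so the coordinates and both sets of peaks will accompany the table.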